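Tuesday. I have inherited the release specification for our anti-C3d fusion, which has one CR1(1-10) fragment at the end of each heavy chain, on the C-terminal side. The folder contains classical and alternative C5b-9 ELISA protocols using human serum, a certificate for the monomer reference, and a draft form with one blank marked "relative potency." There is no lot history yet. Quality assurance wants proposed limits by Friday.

One blank cannot cover two pathways. I am tempted to write "about two" because there are two CR1 units, but that only suits the classical assay. Alternative convertases sit on clustered C3b, where one bound unit probably helps its partner bind nearby, so I should expect about 6 to 12. A shared window around two would fail intact material and could pass clipped material.

I will split the field. For each pathway, I will calculate R = monomer IC50 / fusion IC50, using moles of intact protein, the same plate and identical serum dilution. Both plateaus must be visible.

My provisional limits will be 4 to 15 for alternative and 1 to 3 for classical. These are judgments, since the expected range describes related constructs and assays and says nothing about our lot variation. Once verified lots have independent runs, I will substitute mean log R plus or minus three standard deviations.

I also need a reviewer instruction: an alternative R of 1 to 3 triggers a clipping check, even when classical passes.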